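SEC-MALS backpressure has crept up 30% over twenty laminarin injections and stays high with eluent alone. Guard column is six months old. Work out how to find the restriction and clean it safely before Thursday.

The guard is my first suspect, followed by the inline filter and column inlet frit. I'll disconnect the detectors, then record pressure at low flow while removing components from the downstream end, stopping the pump each time. An unexpectedly large drop locates the restriction. If only reconnecting the detectors raises pressure excessively, I'll check their tubing.

A blocked guard or filter gets replaced, so I'll order spares today. If it's the column, I'll wash it to waste overnight at a quarter of normal flow with water, warmed to 40 to 50 °C if permitted, to dissolve deposited laminarin. I'll backflush or use alkali only if the manual allows, and borrow a column if that fails.

Wednesday is for equilibrating and checking with pullulan. Future samples get dissolved warm and filtered at 0.22 µm.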